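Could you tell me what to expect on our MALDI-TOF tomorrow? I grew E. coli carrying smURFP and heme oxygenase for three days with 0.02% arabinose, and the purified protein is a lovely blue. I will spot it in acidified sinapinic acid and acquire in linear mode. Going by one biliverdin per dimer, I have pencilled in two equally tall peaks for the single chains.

Expect the unloaded (apo) peak to dominate, perhaps fourfold, over the loaded (holo) peak about 583 Da above it. Loading depends on expression level, probably because strong induction outruns the biliverdin supply. Estimate the loaded fraction from peak areas as holo/(apo + holo), assuming similar ionization. Both sites in a dimer can fill: tenfold less arabinose can load most chains, and incubating that material with excess biliverdin can load nearly all. These expectations rest on little evidence, so grow a 0.002% culture too and compare the spectra.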